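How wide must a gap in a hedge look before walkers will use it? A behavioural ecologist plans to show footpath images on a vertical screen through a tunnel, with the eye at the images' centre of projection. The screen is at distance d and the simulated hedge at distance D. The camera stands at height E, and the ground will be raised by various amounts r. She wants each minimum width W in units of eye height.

By similar triangles, the gap's base appears (E − r)d/D below the vanishing point. If perceived eye level is s above that point, its screen height above the base is h = (E − r)d/D + s. Projecting back gives

H = hD/d = E − r + sD/d.

Using E − r assumes that s is zero. Yet in tunnel-viewed screen scenes, s can be large in either direction and increases as the floor rises. So obtain h from repeated settings of a line to perceived eye level, for every walker, image and ground height. Report both W/H and W/(E − r).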